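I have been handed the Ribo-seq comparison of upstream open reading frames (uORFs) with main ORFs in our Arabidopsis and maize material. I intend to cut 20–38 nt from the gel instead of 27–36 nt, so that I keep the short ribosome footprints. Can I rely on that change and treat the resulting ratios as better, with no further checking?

For recovering both classes, yes. Both species produce footprints of about 21–25 nt, even with cycloheximide in the lysate. The narrow slice loses them and the wide one keeps them.

Calling the ratios better goes beyond what anyone has shown. Short reads can be enriched early in an ORF, so dropping them probably shortchanges small uORFs, but possibly by very little. I can't borrow another group's answer either, because the short fraction, while usually minor, varies from lab to lab.

Fortunately, two or three of my wide-cut replicates will supply the check. I'll identify the classes around stop codons, expecting periodic reads with matching 5′ ends and 3′ ends some 7–12 nt apart. I'll count in-frame reads within each ORF, starts and stops included, treating both classes alike. Then I'll work out each uORF-to-main-ORF ratio from raw counts, once with everything and once with just 27–36 nt reads.

I'm cutting wide. If a reproducible shift affects my conclusion, I'll report short, long and combined values, and otherwise I'll give the ratio and its window.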